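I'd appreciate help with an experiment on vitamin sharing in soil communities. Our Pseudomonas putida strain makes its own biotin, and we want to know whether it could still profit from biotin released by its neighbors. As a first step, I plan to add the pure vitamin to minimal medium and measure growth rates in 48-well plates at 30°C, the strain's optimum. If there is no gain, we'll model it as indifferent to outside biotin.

Include a run below your strain's optimum, say at 23°C, before you put indifference into the model. A bacterium that makes biotin can look unresponsive at its best temperature and still benefit at another. In biotin-depleted Tris minimal succinate, Staphylococcus aureus JE2 gets no measurable lift from 4 nM biotin at 37°C, its optimum, but its doubling time falls by roughly a third at 30°C.

That outcome isn't consistent between labs and is unproven in Pseudomonas, so 23°C is a first try that you need to check in your own medium.

Treat the autoclaved medium with 0.01% (v/v) streptavidin agarose, stirring at 4°C for 18 hours or more. Filter out the beads through a sterile 0.2 µm membrane, then add supplements. From one washed overnight culture, inoculate 500 µL wells at OD600 0.0001, with three at 0 and three at 4 nM biotin for each of 23°C and 30°C. Shake and read every 15 minutes until the exponential phase is complete.

Compare doubling times within each plate, and give the model a separate biotin response for each temperature.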